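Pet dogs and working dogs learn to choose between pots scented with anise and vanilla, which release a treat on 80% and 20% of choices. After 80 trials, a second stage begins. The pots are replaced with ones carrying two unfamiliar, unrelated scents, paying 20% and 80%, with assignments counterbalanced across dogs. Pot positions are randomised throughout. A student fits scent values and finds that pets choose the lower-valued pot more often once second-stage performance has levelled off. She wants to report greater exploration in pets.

**1. When can a mid-session change make this kind of score misleading?**

It misleads when the same two options exchange payoffs. The lower-valued option is then usually the earlier favourite, and an animal may keep choosing it from habit for dozens of trials after its fitted value has fallen behind. The score rises without any added exploration.

**2. Could that explain the pets' choices?**

No. Anise and vanilla were both removed, so a dog attached to anise has no anise pot to return to. Random positions mean that neither side was trained, and counterbalancing prevents any chance resemblance to anise from consistently favouring the poorer pot. The second stage is fresh learning, and any scent habit formed during it will tend to favour the better pot.

**3. How should she finish the analysis?**

She should keep her score. With both new scents starting at equal fitted values, she takes each dog's plateau trials, excludes ties, and finds the proportion on which it picked the scent with the lower pre-choice value. She then reports the group difference and its uncertainty as a difference in exploration, stating how she defined it.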